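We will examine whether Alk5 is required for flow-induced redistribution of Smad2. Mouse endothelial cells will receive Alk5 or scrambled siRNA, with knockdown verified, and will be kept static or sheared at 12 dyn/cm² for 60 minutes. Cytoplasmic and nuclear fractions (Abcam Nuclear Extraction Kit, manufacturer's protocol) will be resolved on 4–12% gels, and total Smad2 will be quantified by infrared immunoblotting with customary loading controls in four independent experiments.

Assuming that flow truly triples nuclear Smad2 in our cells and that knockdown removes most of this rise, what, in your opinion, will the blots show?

I expect most Smad2 in resting cells to be cytoplasmic, so my main concern is that carry-over could inflate the static nuclear signal and hide the rise. As a rough illustration, suppose the nuclear share goes from 15% to 45%. If 5% of the cytoplasm contaminates the pellet, I would measure about 19% and 48%, a 2.5-fold increase. Even 10% carry-over leaves about twofold. Hiding the response would take a grossly failed separation, which is unlikely with cultured endothelial cells and would be evident from tubulin or GAPDH in the nuclear lanes.

Could Smad2 instead escape from leaky or broken nuclei? Some probably will, but losing a similar proportion from every sample preserves the ratio. To erase the effect, sheared nuclei would have to retain only about a third as much of their Smad2 as static nuclei do. I see no reason for that after an hour of physiological shear, especially as activated Smad complexes tend to be retained in the nucleus.

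I therefore expect the blots to show the redistribution. With scrambled siRNA, the nuclear Smad2 band near 55 to 60 kDa should be roughly two to three times stronger after flow, normalised to a nuclear marker such as lamin. With Alk5 siRNA, it should rise only slightly above its static control. Cytoplasmic Smad2 should fall modestly in sheared control cells, perhaps too little to see clearly because that pool is larger, and change little after knockdown. This would support a requirement for Alk5 in most of the response.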